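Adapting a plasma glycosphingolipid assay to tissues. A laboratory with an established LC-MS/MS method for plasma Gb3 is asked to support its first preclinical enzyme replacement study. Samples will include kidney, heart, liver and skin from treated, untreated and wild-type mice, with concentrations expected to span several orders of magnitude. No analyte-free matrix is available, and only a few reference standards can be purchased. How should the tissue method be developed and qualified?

I would keep your plasma chromatography, add a tissue extraction, and qualify the method as fit for purpose using surrogate matrix calibration.

1. Run a pilot on untreated and wild-type samples of each organ to set ranges and dilutions. Untreated kidney will probably need substantial dilution, while wild-type heart and treated liver will test sensitivity.

2. Homogenise 20 to 50 mg in ten volumes of water, sampling a consistent region, ideally from perfused animals. Cryopulverise shaved skin first. Reserve homogenate for protein measurement.

3. Add C17:0 or isotopically labelled Gb3 to 50 µL of homogenate, then Folch extract. Check that the standard contributes negligibly to analyte channels. Add mild alkaline hydrolysis or silica cleanup if glycerolipids cause suppression.

4. Monitor the main saturated and unsaturated isoforms from C16 to C26. In kidney, include species with one and two extra hydroxyls (15.995 Da each), fixing the list with treated and untreated pools. Assign each to the nearest available standard, and report each hydroxylation class and the total as standard equivalents. In mouse kidney, compare treatments on the non-hydroxylated sum, because the hydroxylated classes tend to persist despite enzyme and compress differences in the total. They still count as storage, and their response may vary with sex or regimen, so check them against untreated controls.

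5. Prepare about eight calibrators in solvent, starting with roughly 10 to 5,000 ng/mL. Compare the slope with standard addition in each tissue, aiming for agreement within 15%. If that fails, calibrate in wild-type homogenate and correct for its endogenous content.

6. Make low, middle and high QCs for each organ from wild-type, mixed and untreated pools, with spiked samples for accuracy. Run five replicates on three days, accepting bias and CV within 20%, or 25% at the quantification limit.

7. Establish recovery, matrix effects, dilution integrity, carryover, and freeze-thaw, storage and autosampler stability. Dilute high homogenates before adding internal standard, since diluting the extract leaves the ratio unchanged.

Balance groups across extraction batches, inject blanks after high samples, and report per mg protein and as a percentage of sex-matched untreated controls. Freeze enough QC aliquots and buy enough of one standard lot for the whole programme, because natural Gb3 preparations vary in isoform composition. Full validation is worthwhile if the data will support pivotal regulatory decisions.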